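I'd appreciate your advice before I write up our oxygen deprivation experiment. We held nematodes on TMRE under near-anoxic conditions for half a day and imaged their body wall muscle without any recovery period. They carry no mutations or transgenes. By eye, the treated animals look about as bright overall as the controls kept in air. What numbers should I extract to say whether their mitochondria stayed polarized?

The light in such images comes from dye in polarized mitochondria and from dye on mitochondrial protein aggregates, which hypoxia produces without any transgene. Bright aggregates can offset a fading network, so similar overall brightness does not establish preserved potential.

Segment the network, keeping its dim stretches. Locate the puncta using fixed criteria, widen them slightly, and exclude them. Compare the leftover background-corrected median per animal with same-day controls, and present puncta counts as a separate result. Because this correction is only a proposal, inspect the masks and verify that FCCP collapses what remains.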